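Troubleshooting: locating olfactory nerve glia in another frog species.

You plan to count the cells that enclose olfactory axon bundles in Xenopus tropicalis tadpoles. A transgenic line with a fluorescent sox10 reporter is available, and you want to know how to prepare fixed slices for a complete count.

Add a vimentin stain. In stage 48–52 Xenopus laevis, the Jpsj sox10-GFP line marks only a few round cells, whereas vimentin reveals hundreds wrapping the bundles. Are those ensheathing glia? Most likely they are, perhaps with some fibroblasts among them.

Be prepared for a similar gap in your species, but test for it, as findings vary between laboratories. Co-stain three or four axon-labeled nerves for vimentin and the reporter, alongside reporter-positive control tissue. Unless most wrapping cells carry the reporter, count with vimentin, omitting the bulb, where radial glia also stain.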